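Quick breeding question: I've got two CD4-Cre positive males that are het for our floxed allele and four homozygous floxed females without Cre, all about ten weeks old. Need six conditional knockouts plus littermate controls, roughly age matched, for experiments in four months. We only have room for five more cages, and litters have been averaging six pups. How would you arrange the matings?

I'd set up two trios now, each with one male and two females, and breed two rounds, leaving three cages for weanlings.

Assuming the males are hemizygous for Cre and the loci are unlinked, a quarter of pups will be knockouts and a quarter Cre-negative fl/fl controls. Four litters average six knockouts, so one round would leave you short about 40% of the time. Two rounds should give about twelve.

1. Leave the males in to catch the postpartum oestrus. Expect births around weeks 3 to 4 and 7 to 8, making the mice roughly 9 to 14 weeks old at four months.
2. Check that your facility allows two litters per cage. If not, use the spare cages for pregnant females until weaning.
3. Swap males if neither female looks pregnant by three weeks.
4. Genotype at about two weeks, including a deleted-allele PCR to catch germline recombination, so you wean only useful mice.
5. House knockouts and controls together by sex, aiming for eight of each. Pool males only at weaning to limit fighting.
6. Retire the breeders once you have enough, freeing cages for the second round.

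If you need a single sex, expect only six knockouts from two rounds and allow a third, which will be about six weeks old. Keep a Cre-positive fl/fl male for future breeding if he's healthy, since he'll double your yield.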